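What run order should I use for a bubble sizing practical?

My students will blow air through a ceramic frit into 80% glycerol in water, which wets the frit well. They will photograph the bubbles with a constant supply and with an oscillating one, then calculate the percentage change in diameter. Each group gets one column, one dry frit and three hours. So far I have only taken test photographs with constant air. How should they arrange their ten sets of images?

Most people would toss a coin for each set, since random order protects against drift. Here that spoils the control. In a thick, wetting liquid, oscillation probably draws liquid into the frit, and later constant-flow bubbles can be roughly 25–45% smaller. The change may last half an hour or remain until the frit is dried, so your students would underestimate the oscillator's effect.

Have them set up on constant air, with the column disconnected during any oscillator adjustment. Once the size is stable, they should take all five constant-flow sets, spaced over as long as the oscillating sets will need. They then switch, match the mean outlet flow, let the size settle and take the other five.

The answer is 100 × (1 − O/S), where S and O are the constant and oscillating number-mean diameters. The gap should clearly exceed the drift projected from the first five sets.

Clean and dry the columns and frits between classes. Evidence across liquids is thin, so let one group finish with an hour of constant air, analyzed separately, to see whether your glycerol shows the effect.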